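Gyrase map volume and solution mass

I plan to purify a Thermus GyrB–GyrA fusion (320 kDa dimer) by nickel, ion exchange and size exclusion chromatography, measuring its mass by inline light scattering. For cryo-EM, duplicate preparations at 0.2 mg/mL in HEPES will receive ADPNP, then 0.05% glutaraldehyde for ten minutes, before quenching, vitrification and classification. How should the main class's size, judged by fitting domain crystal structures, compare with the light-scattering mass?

Light scattering reports the average mass of everything in the eluting peak, whereas a map shows density that aligns between particles. Glutaraldehyde could separate the two by joining dimers, but it would have to join most of them in a consistent geometry to dominate classification. At 0.2 mg/mL, or about 0.6 µM, brief fixation strongly favours links within a dimer. Occasional aggregates would be sorted out, and a true tetramer would be obvious from needing twice as many fitted domains.

Fixation might also favour one conformation, but that changes shape without changing subunit count, and ADPNP already closes the ATPase gate. Flexibility matters somewhat more, since the tethered GyrA C-terminal domains, roughly 35 kDa each, may appear weak or blurred without DNA. This would not disguise the twofold core, which would be absent if the protein were monomeric.

The main class should therefore correspond to one dimer, accommodating two copies of each ordered domain and agreeing with a light-scattering mass near 320 kDa. Any shortfall in visible density most likely reflects mobile domains, so the comparison should rest on fitted copy number, as enclosed volume depends on the contour level.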